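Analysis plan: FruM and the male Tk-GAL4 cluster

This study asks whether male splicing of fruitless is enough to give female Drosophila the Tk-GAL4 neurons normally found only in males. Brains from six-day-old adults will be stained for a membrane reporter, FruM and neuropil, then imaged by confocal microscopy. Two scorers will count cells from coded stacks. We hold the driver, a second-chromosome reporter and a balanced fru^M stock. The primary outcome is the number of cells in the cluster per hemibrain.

The primary comparison will be between fru^M/fru^4-40 females and males, so we will introduce the fru^4-40 deficiency into the reporter stock before collecting flies. A direct cross would yield fru^M/+ females, in which these neurons are incompletely specified, and would make FruM appear insufficient. Both female genotypes have one FruM-producing copy, and why they differ is unresolved. They will never be pooled.

Controls will be +/+, +/fru^4-40 and fru^M/fru^4-40 males, plus females lacking fru^M. Necessity will be tested in fru^F/fru^4-40 males. Any intersectional labeling will use Otd-nls:FLPo, since fru^FLP is itself a hypomorphic allele.

We expect roughly five or six cells per hemibrain in control males and fru^M/fru^4-40 females. A pilot will establish how far fru^M/+ females fall below that.

Counts will be compared by ANOVA on complete genotype, followed by Tukey's test. Scorers will log dim cells separately. We will also register traced neurons to a standard brain and compare the volumes of their main projections. A doublesex contribution will be considered only if females remain short of cells over the deficiency.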